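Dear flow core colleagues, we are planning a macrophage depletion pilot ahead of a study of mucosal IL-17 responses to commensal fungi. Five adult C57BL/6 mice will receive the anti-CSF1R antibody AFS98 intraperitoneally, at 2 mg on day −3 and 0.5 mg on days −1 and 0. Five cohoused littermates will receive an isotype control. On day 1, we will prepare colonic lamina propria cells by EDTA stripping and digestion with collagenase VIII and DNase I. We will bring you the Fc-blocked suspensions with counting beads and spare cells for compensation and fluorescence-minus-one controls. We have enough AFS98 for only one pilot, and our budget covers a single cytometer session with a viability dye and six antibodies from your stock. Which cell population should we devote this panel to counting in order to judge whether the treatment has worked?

AFS98 blocks a survival signal that mature colonic macrophages need much more than their newly arrived precursors do. Ly6C-high monocytes can keep entering from the blood, so after four days I would expect a loss mainly at the mature end of that progression. A count of all CD11b-positive cells could hide it among monocytes, granulocytes and dendritic cells, and F4/80 alone would include eosinophils.

CD115 is tempting because it is the target, but injected antibody can remain on the receptor and block staining, and the receptor is readily shed or internalized during warm digestion. A living macrophage could therefore look as though it had disappeared. I am much less worried about losing CD64 in this way. It generally survives collagenase VIII, and your isotype group receives a comparable load of rat antibody to occupy Fc receptors.

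Macrophages can also go missing during preparation. Few should leave with the EDTA washes, since they lie beneath the epithelium, but some will stay in undigested fragments or stick to plastic. Beads added afterward cannot correct for that. With both groups handled alike, though, I expect these losses to add scatter rather than mimic a large depletion. The beads do solve the problem of percentages, which could fall simply because other leukocytes had moved in.

The mature cells also suit your eventual question, because they largely correspond to the CX3CR1-high phagocytes that sense fungi and support IL-17 responses. I am fairly confident that five mice per group will reveal a substantial loss, although a modest one could remain ambiguous.

I would devote the panel to mature lamina propria macrophages, using CD45, CD11b, CD64, Ly6C, MHC II and Siglec-F. Gate live single cells that are positive for CD45, CD11b, CD64 and MHC II and negative for Ly6C and Siglec-F, and judge the treatment by their absolute number per colon against the isotype group.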